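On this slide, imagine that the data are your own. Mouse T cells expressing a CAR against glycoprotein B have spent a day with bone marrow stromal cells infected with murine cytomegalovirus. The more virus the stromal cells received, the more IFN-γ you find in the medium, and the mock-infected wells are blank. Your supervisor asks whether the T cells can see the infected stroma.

First, put the T cells with purified virions and no stroma. Try 50,000 cells for 24 hours, with no virus and with 0.5 to 8 infectious units per cell, alongside irrelevant-CAR and non-transduced controls. If your CAR alone makes IFN-γ, particles are enough to trigger it. They carry glycoprotein B too, and heavier infection releases more of them, so your curve could rise without any infected cell being recognised. Tell your supervisor yes only when a separate readout agrees, such as specific lysis backed by antigen staining on intact stromal cells.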